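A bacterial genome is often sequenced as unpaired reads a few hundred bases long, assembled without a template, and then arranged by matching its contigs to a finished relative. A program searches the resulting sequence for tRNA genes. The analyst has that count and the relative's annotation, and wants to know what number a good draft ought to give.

Reads cannot bridge repeats longer than themselves, so contigs break at rRNA operons and long repetitive tRNA arrays. Ordering then drops short fragments, and these loci tend to disappear completely, without leaving even one copy of each gene. It follows that the expected count is roughly the reference total minus every tRNA at those loci. For E. coli K-12, that leaves about 46 of 86. Deeper sequencing leaves read length unchanged and so does not raise the count. Because a few genes survive and pipelines differ, check the estimate against trusted drafts processed identically.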